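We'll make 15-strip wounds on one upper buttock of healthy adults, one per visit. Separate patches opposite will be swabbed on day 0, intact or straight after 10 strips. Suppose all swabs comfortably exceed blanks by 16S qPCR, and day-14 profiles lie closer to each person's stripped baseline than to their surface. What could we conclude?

A freshly stripped reference can mislead when the tape has taken all the bacteria, leaving contaminants that inflate later distances. That can happen by about 15 strips here, though experience varies and each lab should check.

Your reference stops at 10, and your supposed qPCR result supplies that check. Read the distances as usual: at two weeks, the community resembles the deeper stratum corneum more than the original surface. That wouldn't prove where the bacteria came from. Keep 10 strips for the reference and 15 for the wounds, and report the trajectories to both baselines.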